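Whatever a reagent cannot reach may be recorded as missing. In some cyanobacteria, fluorescent RNA probes label developing nitrogen-fixing cells, fail as those cells mature, and work again later. Expression appears to pause, but the new envelope probably just excludes probes until it grows leakier. A probe for ever-present ribosomal RNA is the suggested test of access.

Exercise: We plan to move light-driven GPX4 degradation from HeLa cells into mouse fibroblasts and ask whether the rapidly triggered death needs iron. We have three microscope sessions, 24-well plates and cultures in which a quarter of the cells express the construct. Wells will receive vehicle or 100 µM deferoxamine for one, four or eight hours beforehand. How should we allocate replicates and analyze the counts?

Solution: Every treatment relies on one compound getting inside, and replication cannot correct a false negative caused by exclusion. Like the probe at the envelope, deferoxamine passes the plasma membrane poorly. Continued death, like the blank image, could then be misread as showing that iron is uninvolved. The bacteria regain their signal with time, but waiting is no dependable remedy here.

In HeLa cells, deferoxamine can protect neighbors without saving triggered cells, even after eight hours, probably because the latter use internal iron. Results conflict across labs, and in fibroblasts this is only a suspicion to test.

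Replace the pretreatment series with vehicle, 100 µM deferoxamine and 100 µM membrane-permeable 2,2′-bipyridyl, added 30–60 minutes before light. Run all three in each session, with unlit toxicity controls, and treat sessions as replicates. Compare areas under the death curves separately for triggered cells and neighbors.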